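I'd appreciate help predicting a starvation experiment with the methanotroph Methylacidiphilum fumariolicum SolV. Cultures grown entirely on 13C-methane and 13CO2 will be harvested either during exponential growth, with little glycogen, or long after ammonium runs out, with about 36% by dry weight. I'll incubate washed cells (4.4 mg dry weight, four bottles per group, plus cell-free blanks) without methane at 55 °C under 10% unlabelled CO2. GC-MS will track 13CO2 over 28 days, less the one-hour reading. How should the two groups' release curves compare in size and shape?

A carbon budget helps set the scale. At 36%, your 4.4 mg of ammonium-starved cells holds about 1.6 mg of glycogen, or nearly 60 µmol of carbon. Either group contains roughly 170 µmol of carbon in total. Without methane, glycogen is the readiest fuel for maintenance, and oxidising all of it needs only about 1.4 mL of oxygen, which a few tens of millilitres of air will comfortably supply.

Because protein, RNA and lipid are labelled too, their breakdown will also give 13CO2, so the exponential cells won't produce a flat line. To match the full glycogen pool, however, they would have to mineralise about a third of their entire carbon. That is a lot for cells with little reserve, whose respiration should fade as they consume their own machinery. A loss of 10–20%, as a rough allowance, would give 17–35 µmol. This is an appreciable background, but it is unlikely to erase the contrast, particularly as the glycogen-rich cells can also respire some other material.

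Refixation could hide some released label, but it should be minor. The unlabelled CO2 dilutes the label, and cells without methane have little energy for fixation. Subtracting the one-hour reading removes most carried-over label and the natural 13C in the added gas while sacrificing little of a 28-day signal.

I expect the glycogen-rich cells to release clearly more 13CO2, roughly twice as much or more, reaching several tens of micromoles if most of the store is used. Their curve should keep climbing for longer, probably over weeks, and bend as the reserve runs down. The exponential cells should show a smaller rise that flattens earlier, although the curves may be close at first, and the blanks should stay flat. The gap is an approximate measure of glycogen use, and assaying glycogen at the start and end would give you the actual amount.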